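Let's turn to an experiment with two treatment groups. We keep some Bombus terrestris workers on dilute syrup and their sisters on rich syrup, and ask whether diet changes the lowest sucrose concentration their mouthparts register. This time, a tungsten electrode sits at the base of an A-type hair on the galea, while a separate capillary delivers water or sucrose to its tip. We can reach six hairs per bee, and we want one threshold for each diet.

Every drop you deliver presents two stimuli, the sugar and the water around it. Hairs four to six, counting from the tip, answer water more vigorously than hairs one to three. Those spikes look like the main sugar neuron's and may share its origin, so don't expect a different electrode to separate them.

Could you just take away the blank? Well, water firing fades as solute is added. Even lactose, which doesn't excite the sugar neuron, silences it beyond roughly ten millimolar. Assuming sucrose does too, you'd be taking away spikes that are no longer there. An additive term for position makes the same mistake. Nor must the errors cancel between diets, since the groups' water responses could differ.

Instead, record hairs one, two and three in every bee on both diets. Within each diet, model concentration as a factor, with random intercepts for bee and hair within bee. Find the lowest step significantly above water, correcting for multiple comparisons. And because this map rests on slim evidence, begin by trying water on all six hairs with your own rig.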